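In single-emulsion microparticles made from an 80/20 blend of the polyester PLGA and the water-soluble pore former PVP in dichloromethane, pore size peaks in a narrow range of oil-to-water ratios. Pores are submicron at 1% v/v, micron-scale at 2–2.5%, and small or absent from 3%. Choosing the oil volume for convenience can therefore miss the window on either side.

At high ratios, PVP likely escapes into the bath before the PLGA hardens, although oil volume could instead act through mixing or water uptake by the droplets. Why pores stay small at 1% isn't established.

For micron-scale pores, use 2–2.5%. The rest of this recipe is workable, though not necessarily optimal.

1. Dissolve PLGA (85:15 lactide:glycolide, 0.6 dL/g) and PVP K12 at 80/20 w/w in dichloromethane, at 200 g/L total. This is the oil.
2. Inject 0.6–0.75 mL into 30 mL of 0.5% w/v aqueous polyvinyl alcohol and homogenize at 10,000–13,000 rpm for one minute.
3. Evaporate overnight at room temperature, freeze-dry, wash out the PVP, and sieve between 40 and 100 µm.

For larger pores, hold the ratio at 2% and raise the PVP fraction. Moving PLGA/PVP from 70/30 to 40/60 enlarges pores from several microns to tens of microns.

To open pores further, etch in 0.25 M sodium hydroxide and ethanol (30/70 v/v) for 0.5–3 minutes, then dilute fiftyfold in water. Five minutes destroys the cores of 70/30 PLGA/PVP particles. Etching only partly makes up for a missed window. Particles made at 1% become highly porous after more than three minutes, but keep mainly submicron pores. Those made at 2.8–3% stay comparatively dense.

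Whether the same window holds for other blends, polymer grades, concentrations, solvents, bath sizes or water-soluble pore formers isn't established, so treat 2% as a starting point there and check. If pore structure doesn't matter for your use, simply choose the ratio for size and yield.

Also run the check if your pores come out too fine, since that can mean either too little or too much oil. Make batches at 1%, 2%, 2.5% and 3% from one polymer stock, at one speed and in matching vessels. Measure pores by scanning electron microscopy, including a few fractured particles in case a skin hides them. If size peaks in the middle, repeat that batch and fix the ratio. If the largest pores lie at one end, extend the series that way. If nothing changes, keep a ratio within that range and tune the PVP fraction or etching instead.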